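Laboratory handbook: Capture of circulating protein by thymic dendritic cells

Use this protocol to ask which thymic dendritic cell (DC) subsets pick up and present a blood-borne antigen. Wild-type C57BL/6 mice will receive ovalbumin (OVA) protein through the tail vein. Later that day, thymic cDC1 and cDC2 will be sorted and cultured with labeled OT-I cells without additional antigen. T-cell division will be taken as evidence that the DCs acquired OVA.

1. Process vehicle-injected mice alongside the OVA group. Their DCs define background division, against which every result is judged.
2. Keep the interval from injection to harvest constant, because the amount of displayed antigen changes with time.
3. Wash the cells well, sort with doublet exclusion, and plate equal numbers, so that free protein, mixed populations and cell counts do not distort the comparison.
4. Include separate peptide-pulsed wells to confirm that each subset can stimulate the responders.
5. Read dye dilution at about three days and interpret it directly. An Ova transcript survey matters when the donor carries an OVA transgene. In RIP-mOVA mice, for example, RT-qPCR detects the RNA in several medullary antigen-presenting subsets, leaving open whether DCs make what they present. Wild-type donors have no ovalbumin gene, so the injection is the only source and RNA testing would add nothing.

When a subset from OVA-injected mice drives division above its vehicle control, record that it acquired and presented the protein.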